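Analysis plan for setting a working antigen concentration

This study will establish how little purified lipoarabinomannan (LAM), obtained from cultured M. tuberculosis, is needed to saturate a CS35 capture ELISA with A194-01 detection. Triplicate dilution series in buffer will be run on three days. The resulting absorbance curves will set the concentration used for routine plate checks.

Titrating only native LAM would set the concentration about eight to ten times higher than deacylated LAM requires. Our bet is that esters cover epitopes, though clumping could contribute.

We will treat one portion with 0.25 N NaOH, taking two hours at 37 °C as a first try, then neutralize and desalt. We will compare its saturation point with that of a mock-treated portion matched by recovered carbohydrate. Direct coating on polystyrene is excluded, since deacylation sharply cuts the CS35 signal there. The working concentration will come from the deacylated capture curve.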